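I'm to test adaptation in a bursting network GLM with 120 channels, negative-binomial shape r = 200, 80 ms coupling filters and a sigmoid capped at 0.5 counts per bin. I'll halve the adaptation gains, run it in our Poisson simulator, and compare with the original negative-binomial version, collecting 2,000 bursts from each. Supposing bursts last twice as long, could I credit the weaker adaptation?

Chance is the obvious worry, but 2,000 bursts per condition should easily resolve a doubling.

I am also swapping the noise in a self-exciting system with a ceiling. Such systems can rely on downward fluctuations to switch off. In strongly overdispersed bursting GLMs, strings of empty bins probably end bursts, and Poisson sampling with unchanged parameters leaves them frequent but longer. That would mimic my result.

For this to happen, though, the samplers must differ at rates the model reaches. Their variance ratio is 1 + λ/r, which here cannot exceed 1.0025. Even at the cap, both leave about 61% of bins empty, so there are practically no extra zeros to lose.

I could attribute a doubling to weaker adaptation in this model. I'll halve the gains and use the Poisson simulator as planned.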